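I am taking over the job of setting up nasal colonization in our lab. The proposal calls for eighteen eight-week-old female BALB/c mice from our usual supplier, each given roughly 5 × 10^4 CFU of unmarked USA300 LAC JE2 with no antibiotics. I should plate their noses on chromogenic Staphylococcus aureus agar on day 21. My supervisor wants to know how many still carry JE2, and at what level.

The agar will not tell me whose S. aureus I have grown. Under these very conditions, mice can return a different strain and no detectable JE2. Both are ST8, so even multilocus typing would reassure me falsely. Most likely the animals arrive with a resident that shuts JE2 out.

That means my work starts on delivery day, with nasal and fecal cultures. I will bank whatever grows, try leaving out positive cages, and freeze some of the dosing suspension. I also need extra mice from the same shipment as separately caged shams, in case the screen misses something.

On day 21, I will pick 14 colonies at random per mouse and sequence their spa repeats, alongside verified JE2, the suspension, and arrival and sham isolates. Should a resident share JE2's spa type, or the baseline be unknown, I will need whole genomes.

My supervisor will get a count of only those mice with JE2 matches unexplained by baseline or sham isolates, with each burden calculated as total CFU times the matching fraction.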